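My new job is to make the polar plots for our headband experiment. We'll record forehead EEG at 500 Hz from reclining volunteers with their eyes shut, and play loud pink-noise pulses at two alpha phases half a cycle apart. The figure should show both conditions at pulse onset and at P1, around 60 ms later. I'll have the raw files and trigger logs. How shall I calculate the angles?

Each plot claims to show one instant, but its angles will come from a span of data, and just beyond that instant lies a large transient. If my span includes it, I'll partly be plotting the transient, and two conditions that share it could end up pointing the same way.

My habit would be a zero-phase filter followed by Hilbert. For alpha, that mixes in about 200 ms of past and future, easily reaching the later auditory response. Readers could see opposed arrows in the first panel and neighbouring arrows in the second, and decide that the headband can't hit P1.

They'd have no grounds for that. The zero-phase gap can fall to around 40° when the causal gap is around 170°, probably from the response leaking backward. A perfect first panel can't vouch for the second.

I'll use the endpoint-corrected Hilbert transform for both. That means cutting the raw window at the plotted time, Fourier transforming, zeroing negative frequencies and doubling positive ones. Then I multiply by the complex response of a causal band-pass at 0.75 to 1.25 times individual alpha frequency, invert, and keep the last angle. Targeting statistics will go under the onset panel, and I'll caption the P1 panel as a causal estimate that largely reflects the prestimulus rhythm.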